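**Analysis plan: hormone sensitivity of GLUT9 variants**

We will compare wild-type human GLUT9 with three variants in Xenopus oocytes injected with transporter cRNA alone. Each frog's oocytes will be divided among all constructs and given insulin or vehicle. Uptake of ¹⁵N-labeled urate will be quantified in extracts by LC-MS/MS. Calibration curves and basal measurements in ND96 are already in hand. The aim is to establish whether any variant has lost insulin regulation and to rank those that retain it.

**Primary condition.** Conclusions about capacity to respond will rest on K⁺-free medium. This design depends on the oocyte's native insulin receptor, and the 2 mM K⁺ in ND96 can mask a severalfold response or reorder the constructs. Neither a sensitive detector nor more replicates will restore that response.

**Samples.** After expression in ND96, oocytes will be rinsed into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. This medium will serve for both the 30-minute pretreatment and the 60-minute uptake at 25°C. Insulin will span 50 nM to 1 μM, and uptake will be shortened if stimulated accumulation is nonlinear. An ND96 arm will run concurrently, with untreated and water-injected groups in each buffer.

**Estimates.** Subtracting matched background will give basal uptake B and stimulated uptake S. We will tabulate S/B and S − B by construct and buffer, treating frog as a block. Withdrawing K⁺ can move baselines unequally, so a variant with a smaller ratio may still gain just as much transport. Every ranking will specify its buffer.

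**Validity.** A variant will be called unresponsive only if insulin raises phospho-Akt and phospho-ERK in that batch. OAT10 will be the positive control and URAT1 the negative control, both preloaded with their counter-anions. LY294002 at 50 μM should remove nearly all stimulation. It also lowers basal uptake, so its effect will be judged against an inhibitor-only group. Genistein is too unreliable a blocker for this purpose.

**Interpretation.** The medium is unphysiological, so we will not infer effect sizes or rankings in patients, or extend the findings to efflux or other substrates. Enhanced signaling is the likely mechanism, but voltage changes and direct K⁺ effects on the transporter have not been excluded. We will compare phospho-Akt and membrane potential between buffers to help distinguish them.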